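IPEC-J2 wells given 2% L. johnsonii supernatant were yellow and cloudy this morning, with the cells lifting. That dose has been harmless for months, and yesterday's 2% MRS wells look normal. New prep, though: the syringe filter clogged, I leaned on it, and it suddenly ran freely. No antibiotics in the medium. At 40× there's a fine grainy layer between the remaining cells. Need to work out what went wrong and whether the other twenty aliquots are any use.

You almost certainly ruptured the filter and let live L. johnsonii through. The sudden loss of resistance fits a burst membrane, and overnight bacterial growth explains the grainy layer, acid medium and lifting cells. Treat all twenty aliquots as contaminated.

To confirm it:

- Examine medium from an affected well at 400× with phase contrast, or Gram stain it. Gram-positive rods would fit, while cocci or yeast suggest another contaminant.
- Spread 100 µL of a thawed aliquot on MRS agar and incubate anaerobically at 37°C for 48 hours. Add an aerobic blood or tryptic soy agar plate to catch other organisms.

I would remake the batch. If the aliquots were frozen promptly, you could pool, spin and refilter them for pilot work, after checking sterility and pH. Filtering won't remove material released by bacteria during freezing and thawing, so they may not match your earlier preps.

Next time, spin at 4,000 to 10,000 × g for 10 to 15 minutes and draw off the liquid well clear of the pellet. Pass it through 0.45 µm and then 0.22 µm PES filters, replacing any that resist, and plate a sample before using the batch.

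Discard the affected culture plate, clean the incubator shelf, and replace any medium that shared a pipette with this prep.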